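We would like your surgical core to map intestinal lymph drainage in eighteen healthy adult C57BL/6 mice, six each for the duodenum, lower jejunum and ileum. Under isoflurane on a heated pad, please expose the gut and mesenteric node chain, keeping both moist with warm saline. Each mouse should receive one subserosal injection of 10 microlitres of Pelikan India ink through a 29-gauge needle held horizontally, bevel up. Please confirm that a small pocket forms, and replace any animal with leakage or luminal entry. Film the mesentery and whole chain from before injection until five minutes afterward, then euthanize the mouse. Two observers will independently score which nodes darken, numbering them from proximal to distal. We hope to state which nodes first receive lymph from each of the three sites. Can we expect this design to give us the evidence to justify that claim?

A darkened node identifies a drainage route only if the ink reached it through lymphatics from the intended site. Pelikan India ink may well not reach a node at all. Experiments in the mouse intestinal subserosa indicate that it tends to remain as a local deposit without visible drainage, even after a correct injection. This could not be predicted from its being a carbon suspension, since black Chinese calligraphy ink also stays compact at the site yet marks the draining node within seconds. The reason for the difference is untested, and the observations are qualitative and limited to particular brands.

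Confirming a pocket would not protect against this failure. All eighteen mice could have faultless injections and leave the observers nothing to score. The usual 2% blue dyes are a poor substitute, because they spread too widely to assign one segment to its node.

The design should therefore not be expected to support the claim as written. The core should first pilot 10 microlitres of Chinese calligraphy ink, such as AMI, used as supplied in the ileum. If the deposit stays compact and a lymphatic and node darken within a minute, the three groups can proceed with that ink and the planned filming and scoring.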